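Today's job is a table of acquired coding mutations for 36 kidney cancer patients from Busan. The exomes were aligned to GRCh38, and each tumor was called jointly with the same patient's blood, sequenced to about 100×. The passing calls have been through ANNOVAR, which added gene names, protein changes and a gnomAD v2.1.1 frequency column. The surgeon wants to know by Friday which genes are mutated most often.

Calls like these arise when software compares tumor and normal reads at each site and reports changes supported only in the tumor. An old population database causes trouble when it substitutes for that normal, because common inherited alleles missing from it survive as apparent mutations. Here, each patient's blood reveals those alleles whether or not gnomAD lists them, and the frequency column was only added afterward. I don't need to compare releases. I'll do the usual read quality and coverage checks, count mutated patients per gene and send the table.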